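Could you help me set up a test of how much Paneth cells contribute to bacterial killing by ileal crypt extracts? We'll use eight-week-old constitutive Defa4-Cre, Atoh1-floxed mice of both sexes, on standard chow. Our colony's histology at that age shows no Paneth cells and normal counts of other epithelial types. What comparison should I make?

You're relying on a single driver to define the missing population, which can mislead when a marker is carried into a stage where its reach is unchecked. With this cross, that stage is later life. Older mice can lose secretory cells broadly in the small intestine, with the colon spared, so that several lineages' work gets credited to Paneth cells. The model therefore needs validating at the age of use.

Your histology already does that, and eight weeks lies within the usual 6–10 week window. Go ahead with the ordinary comparison against sex-matched Cre-negative littermates. Extract equal numbers of crypts from the same ileal segment, count surviving bacteria, and interpret reduced killing as a consequence of Paneth cell loss.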